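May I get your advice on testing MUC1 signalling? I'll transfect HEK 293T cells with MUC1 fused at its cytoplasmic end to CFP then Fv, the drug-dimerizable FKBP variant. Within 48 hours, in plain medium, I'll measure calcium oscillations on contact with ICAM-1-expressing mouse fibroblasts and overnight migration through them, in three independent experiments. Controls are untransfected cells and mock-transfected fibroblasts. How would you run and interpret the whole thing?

I'd run it as planned, expecting more calcium oscillations and migration when MUC1-expressing cells meet ICAM-1. Could Fv itself obstruct or cluster the tail? It's only about 12 kDa, sits beyond CFP, and is essentially monomeric without its ligand, so in plain medium neither seems likely.

I'd cross transfected and untransfected cells with both fibroblast types, keeping cell numbers and monolayer density matched. For calcium, I'd choose transfectants with comparable membrane CFP, record a baseline, and count oscillations after contact. For migration, I'd count labelled 293T cells crossing overnight, relative to input. Each independent experiment is one replicate. An increase requiring both the construct and ICAM-1 supports ICAM-1-triggered MUC1 signalling.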